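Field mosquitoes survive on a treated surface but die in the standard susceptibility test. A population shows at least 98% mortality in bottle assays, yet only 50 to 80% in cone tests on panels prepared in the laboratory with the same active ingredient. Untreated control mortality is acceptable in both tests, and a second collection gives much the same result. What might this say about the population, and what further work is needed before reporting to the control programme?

The population is probably susceptible, and the panels are the likelier problem. Mortality of at least 98% at the discriminating concentration meets the WHO criterion, whereas cones also measure how much insecticide a surface makes available. The second collection shows that the gap is repeatable, but does not identify its cause.

Before reporting, I would work in this order:

1. Test a susceptible reference strain alongside field mosquitoes on the same panels, using at least 50 unfed females of each, aged three to five days. Poor kill in both implicates the panels or method.
2. If both survive, check dose calculations, application and drying, then prepare fresh panels with filter papers for chemical analysis. Use formulated product and include a nonporous surface, since technical material can crystallise and porous substrates absorb it. Bottle recipes that need the adjuvant MERO (neonicotinoids, flupyradifurone) can be far weaker even on glazed tiles, so if you coat panels with one, settle the MERO level and then recalibrate the dose with the reference strain.
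3. Check contact and scoring time. Irritant compounds drive mosquitoes onto the cone, and slow ones need longer holding.
4. If only field mosquitoes survive, compare dose responses, run synergist assays and identify survivors to species. Modest resistance can hide below a discriminating concentration, and contact avoidance is also possible.

For now, report the population as susceptible by bottle assay, with low cone mortality under investigation. These results alone do not justify changing insecticide.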